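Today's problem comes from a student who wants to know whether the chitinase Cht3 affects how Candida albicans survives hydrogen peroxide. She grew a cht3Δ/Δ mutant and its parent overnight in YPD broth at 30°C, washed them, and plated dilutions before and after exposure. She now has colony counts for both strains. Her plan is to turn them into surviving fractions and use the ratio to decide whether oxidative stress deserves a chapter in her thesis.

Before she divides anything, ask what founded each colony. In YPD broth, daughters of this mutant stay attached to their mothers, and a whole cluster yields one colony. If particles average m cells, her starting count is about m-fold too low. You might hope that this cancels in a fraction, but a cluster still makes a colony when only one member survives. The mutant can therefore look hardier even if its cells die just as readily.

Growing the broth longer or at 37°C will not help, and sonication may leave the septa joined. She should repeat the experiment with cells that separate as they grow, which is possible because the defect depends on growth conditions.

Here is the procedure for both strains. Streak them on Winge agar, a poor medium of 0.3% yeast extract, 0.2% glucose and 2% agar by weight per volume. Incubate for 24 hours at 30°C, restreak on fresh Winge agar, and incubate for 14 hours more at 30°C. Collect the cells straight from the plate, wash them, and resuspend them in PBS. Allow no broth step, even in liquid Winge, which can induce filaments.

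The evidence for this remedy is limited and qualitative, so she must look for herself. She should examine a few hundred particles per strain and calculate m as cell bodies divided by particles. Both strains should give similar values and show mostly single cells and budding pairs. Her broth-grown mutant provides the clustered control.

Only then should she match cell densities, apply the peroxide, and plate. Survival is the colony count after exposure divided by the count before, each corrected for dilution. Her conclusion will apply to 14-hour Winge plate cultures, and she should say so, because cells from broth may respond differently.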